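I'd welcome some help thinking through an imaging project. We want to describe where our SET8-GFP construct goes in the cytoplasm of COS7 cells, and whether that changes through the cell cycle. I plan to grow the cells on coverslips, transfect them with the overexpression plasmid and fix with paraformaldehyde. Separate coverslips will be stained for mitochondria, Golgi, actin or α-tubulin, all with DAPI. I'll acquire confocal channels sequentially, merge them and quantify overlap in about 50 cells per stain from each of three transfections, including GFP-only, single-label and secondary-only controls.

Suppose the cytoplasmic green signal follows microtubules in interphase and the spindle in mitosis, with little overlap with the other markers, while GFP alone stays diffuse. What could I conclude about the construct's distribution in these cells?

The natural reading is that cytoplasmic SET8-GFP associates with interphase microtubules and the mitotic spindle. Diffuse GFP argues that the SET8 portion is responsible, while sequential acquisition and your staining controls address bleed-through and nonspecific secondary binding.

Overexpression, the tag or the monkey cell background could give a distribution unlike that of native human SET8. That would matter for a claim about the endogenous protein, but you are describing this construct in these cells, so those conditions are part of what you set out to observe.

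Your reading holds: in COS7 cells, cytoplasmic SET8-GFP colocalises with microtubules in interphase and the spindle in mitosis, with little overlap with mitochondria, Golgi or actin.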